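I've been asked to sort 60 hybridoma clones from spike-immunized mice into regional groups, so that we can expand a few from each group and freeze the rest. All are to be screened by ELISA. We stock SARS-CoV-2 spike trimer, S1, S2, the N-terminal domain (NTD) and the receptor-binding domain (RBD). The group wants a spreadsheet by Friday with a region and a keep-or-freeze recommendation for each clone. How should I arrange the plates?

The usual route would be to screen S1 and S2, then send only S1 binders on to NTD and RBD. Its flaw is that an antibody can bind the trimer and NTD while missing S1. I would file such a clone under "trimer only," and it might go into the freezer when it belongs among our NTD candidates.

I can't predict how many clones this affects, if any, since the pattern has been seen with only one pair of commercial fragments. Testing them all will tell me for our reagents.

So my main decision is to put every supernatant on all five antigens from the start, with medium-only wells for background. I'll match antigen molarities and run both direct coating and tag capture. A known antibody that binds NTD and S1 will control for those constructs, and I'll use equivalents for the others. These controls tell me that protein is there, but they can't tell me that each clone's epitope is available.

Clones positive on trimer, S1 and one domain can be sorted normally. If capture restores a clone's S1 signal, I'll use that format for it. Clones that bind only trimer and NTD go into the NTD group as provisional members. I needn't settle why S1 fails to keep them.

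Before a provisional label becomes an epitope assignment, I need evidence from the trimer, because isolated domains can mislead. For any glycan-reactive clone, I'll remove NTD glycan sites one at a time and look for reduced binding relative to unmutated NTD while a conformation-sensitive control holds steady. I'll then test those knockouts in the trimer. I also need competition there with mapped antibodies, as a knockout can work indirectly.

Friday's sheet will have separate columns for fragment binding and confirmed region. I'll recommend keeping the NTD-positive, S1-negative clones for that follow-up.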